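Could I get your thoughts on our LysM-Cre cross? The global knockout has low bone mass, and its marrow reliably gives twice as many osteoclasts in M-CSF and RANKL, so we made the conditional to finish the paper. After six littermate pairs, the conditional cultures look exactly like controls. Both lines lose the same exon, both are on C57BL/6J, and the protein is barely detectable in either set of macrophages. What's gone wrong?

Quite possibly nothing. Marrow from a global knockout has developed in a mutant animal, and that history can carry over into M-CSF and RANKL cultures, so it could explain your whole twofold difference. With the same exon deleted, the same background and the protein nearly gone, my best bet is that the gene acts outside the cells LysM-Cre targets. Six pairs should usually reveal a twofold effect, so I wouldn't just add more.

There are three explanations worth considering, likeliest first:

- The effect comes from another cell type. Stromal cells, osteoblasts or lymphocytes could expand or prime the precursors in the global knockout, or carry over into your cultures. Count precursors by flow cytometry, then sort them and plate equal numbers. If the difference disappears, it reflects precursor frequency or accompanying cells. If it persists, priming remains possible, since sorting doesn't erase it.
- LysM-Cre deletes too late. It is inefficient in early progenitors, so the gene may have done its job before the protein disappears. Check deletion in freshly sorted precursors, since cultured macrophages only show the end result. Vav1-iCre would delete early throughout the blood lineages.
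- A little remaining protein is enough, or undeleted precursors rescue the rest by fusing with them. Your macrophage results make this less likely, but check protein and the unrecombined allele in mature osteoclasts. If they persist, use flox/null mice.

I'd start with the sorted precursors from both lines and their controls, using a RANKL titration of roughly 10, 30 and 100 ng/ml, because a saturating dose can hide a difference. Alongside that, co-culture wild-type and global knockout osteoblasts with precursors of each genotype. If the phenotype follows the osteoblasts, measure RANKL and OPG and consider Prrx1-Cre.

If it follows the precursors, it could still reflect either early gene function or priming in the animal. Reciprocal marrow chimeras, assessed after eight to twelve weeks, will show whether it tracks with donor or host before you commit to another cross.

Get micro-CT and serum CTX and P1NP on the conditionals too, since normal cultures don't guarantee normal bones. The negative result belongs in the paper. Report that global knockout marrow has greater osteoclast-forming capacity, but don't present that as support for an osteoclast-intrinsic mechanism.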